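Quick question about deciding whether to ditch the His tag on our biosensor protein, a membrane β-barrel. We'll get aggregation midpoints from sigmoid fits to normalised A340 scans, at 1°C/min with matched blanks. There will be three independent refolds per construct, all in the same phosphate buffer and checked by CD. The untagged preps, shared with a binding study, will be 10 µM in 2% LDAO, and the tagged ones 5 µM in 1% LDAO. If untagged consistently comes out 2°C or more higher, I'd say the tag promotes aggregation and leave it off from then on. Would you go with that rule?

The untagged samples have twice the protein and twice the LDAO, so the tag is one of three things that change. Does the constant ratio rescue the comparison? Partly. Both detergent levels are far above the critical micelle concentration, so the number of micelles per barrel should be similar, and neither construct is obviously short of detergent.

But an A340 midpoint during heating is usually a kinetic quantity. It depends on how quickly protein unfolds, meets other protein and builds particles large enough to scatter. Doubling the protein concentration could bring that forward, even at a fixed ratio. Normalising the curves removes the difference in amplitude but leaves any shift in temperature.

Might that make the rule conservative, since the untagged protein would have to win despite being more concentrated? Only if the extra detergent had no opposing effect. Going from 1% to 2% LDAO could alter barrel stability or the growth and solubility of aggregates, and I cannot assign the net effect a sign or keep it confidently below 2°C. The mismatch could mimic a tag effect or conceal one.

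The other safeguards address different problems. Matched blanks remove background scattering, the shared buffer and ramp remove those sources of variation, and CD guards against gross misfolding. Three independent refolds show reproducibility, but a concentration effect would reproduce in all three as well.

How costly is matching them? Here the constant ratio helps, because mixing an aliquot of untagged protein with an equal volume of detergent-free phosphate buffer gives exactly 5 µM in 1% LDAO. The detergent stays well above its critical micelle concentration, no new refolds are needed, and the binding study keeps its stock unchanged.

So make that dilution for each untagged prep and let it equilibrate before the CD and thermal scans. If untagged still comes out consistently at least 2°C higher, it is reasonable to conclude that the tag promotes aggregation under those conditions and leave it off.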